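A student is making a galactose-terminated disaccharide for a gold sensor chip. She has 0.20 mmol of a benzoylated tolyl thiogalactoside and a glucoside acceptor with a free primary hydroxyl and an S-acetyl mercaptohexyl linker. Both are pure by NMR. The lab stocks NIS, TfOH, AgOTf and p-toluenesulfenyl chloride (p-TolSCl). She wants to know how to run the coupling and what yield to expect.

**1. Should she combine the sugars and then add promoter?**

No. The linker ends in a thioester, and a promoter chosen to attack the donor's sulfur can probably attack that sulfur too, however far it lies from the hydroxyl. Adding NIS/TfOH or p-TolSCl/AgOTf to the mixture can give almost no disaccharide. She should preactivate the donor, so that the sulfur-seeking reagent is spent before the acceptor enters.

**2. What exactly should she do?**

Stir the donor alone with activated 4 Å sieves in 2.0 mL of dry dichloromethane for 30 minutes, and cool to −78 °C. Deliver AgOTf (0.60 mmol) in 1:1 ether/dichloromethane straight into the liquid. Five minutes later, add p-TolSCl (0.20 mmol) by microsyringe. Measure carefully, because any surplus will be waiting for the thioester.

The color should vanish in seconds, and TLC should show no donor within about ten minutes. If either lingers, check the reagents before continuing.

Only once the donor is gone, run the acceptor (0.18 mmol) in dichloromethane slowly down the cold wall. Warm to −20 °C over an hour. When the acceptor is consumed, quench with diisopropylethylamine and filter through Celite.

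**3. What can she expect, and how will she know it worked?**

This order can bring the yield to roughly 70%, but she should budget on 50% until a small pilot gives her an isolated yield. A damaged acceptor also disappears from TLC, so she needs the correct product mass and the S-acetyl signals near 2.3 ppm in proton NMR and 195 ppm in carbon NMR.

The pilot matters because the evidence covers few substrates, and attack on sulfur is inferred. If her activated donor decomposes before the acceptor arrives, she can use an imidate or introduce the sulfur after coupling.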